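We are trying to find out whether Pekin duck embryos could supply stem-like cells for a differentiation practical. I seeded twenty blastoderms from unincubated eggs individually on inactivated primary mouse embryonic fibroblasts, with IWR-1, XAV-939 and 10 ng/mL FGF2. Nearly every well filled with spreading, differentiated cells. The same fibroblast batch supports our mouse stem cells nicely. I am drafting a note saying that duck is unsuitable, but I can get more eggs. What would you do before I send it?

That note would blame the duck for a failure that your feeders could explain. In this medium, even chicken blastoderm usually differentiates on primary mouse embryonic fibroblasts (MEFs), leaving roughly a tenth of embryos with colonies. On the STO mouse line, the large majority succeed. The reason is unknown, and neither paired inhibitors nor good performance with mouse cells makes MEFs a safe choice. This guidance rests on limited chicken work, so test it in duck as follows.

1. Grow STO in DMEM with 10% fetal bovine serum. Expose the cells to 10 µg/mL mitomycin C for two hours, wash, and freeze enough for seeding and later passages.
2. One day ahead, thaw them into 24-well plates coated with 0.1% gelatin. Prepare MEF wells alongside them.
3. Gently pipette each area pellucida apart and give it one well, assigning embryos evenly between feeders.
4. Supply both groups with IWR-1 and XAV-939 at doses piloted on spare embryos. Lower FGF2 to 4 ng/mL, since 10 ng/mL can impair passaging. Leave out PD0325901 and CHIR-99021, which hinder chicken colony formation.
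5. Replace the medium every day. After two to three days, apply Accutase for five to seven minutes and replate on fresh feeders of the same type in 12-well plates.
6. For each feeder, divide the number of embryos giving stem-like colonies by the number seeded. Count flat colonies whose cells have large nuclei and conspicuous nucleoli.
7. Measure POUV, SOX2 and NANOG against fresh duck blastoderm. Stain for SSEA-1, checking that it marks that fresh tissue too, and test embryoid bodies for all three germ layers.

If STO works, schedule the practical within the first few passages, because a permanent line is unlikely. If both feeders fail, report only that these conditions did not support duck cells.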